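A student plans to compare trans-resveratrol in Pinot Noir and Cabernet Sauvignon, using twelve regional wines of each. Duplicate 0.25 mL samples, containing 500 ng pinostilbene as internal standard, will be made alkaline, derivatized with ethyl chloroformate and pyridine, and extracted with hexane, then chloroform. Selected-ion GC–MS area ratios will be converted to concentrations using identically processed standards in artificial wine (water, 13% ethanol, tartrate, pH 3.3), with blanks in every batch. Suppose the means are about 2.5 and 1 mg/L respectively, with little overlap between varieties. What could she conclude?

Real wine contains phenolics that artificial wine lacks, so recovery could differ between samples and standards. However, pinostilbene is a close relative of resveratrol and passes through the same derivatization and extraction, correcting for most losses. Both groups are also red wines, so any remaining bias should be similar and is very unlikely to create a 2.5-fold gap. Twelve wines per variety, with little overlap, make chance an unlikely explanation, although winemaking and growing conditions may contribute alongside grape variety.

She could conclude that Pinot Noir wines from this region typically contain more free trans-resveratrol than its Cabernet Sauvignons, by about 1.5 mg/L, or roughly two and a half times as much.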